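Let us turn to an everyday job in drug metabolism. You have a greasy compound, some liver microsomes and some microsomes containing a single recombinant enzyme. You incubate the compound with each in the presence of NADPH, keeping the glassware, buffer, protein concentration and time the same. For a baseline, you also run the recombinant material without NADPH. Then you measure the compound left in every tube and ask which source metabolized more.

You will want to subtract that baseline from everything. But suppose the liver enzymes did nothing at all. Their tubes could still come out far lower, because non-metabolic loss can differ between preparations by tens of percentage points, even in glass at matched protein. Your subtraction would have manufactured the entire turnover.

So what can you say about the liver today? Give the percentage recovered, and say that the fraction metabolized is undetermined. Do not offer even a provisional figure.

Next time, run each preparation with and without NADPH, beside a blank with no microsomes. Sample from time zero and extract everything identically. Within each preparation, subtract parent with NADPH from parent without it, divide by starting parent, and multiply by one hundred. If the difference lies within replicate scatter, call it unresolved. When background or scatter rivals depletion, rely on metabolites measured against authentic standards.

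The evidence for this effect is narrow, and adsorption is only a suspected cause. Compare your own controls, and share one only after they prove equal.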